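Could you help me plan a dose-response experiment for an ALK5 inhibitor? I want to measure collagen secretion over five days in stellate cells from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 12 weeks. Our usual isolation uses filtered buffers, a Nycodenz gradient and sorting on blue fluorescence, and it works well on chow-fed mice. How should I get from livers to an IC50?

A rushed IC50 could reflect bacterial growth and a mixture of cell populations as much as your inhibitor. CDAHFD livers can carry bacteria, probably from the gut, so filtered buffers will not protect you.

1. Leave the EGTA perfusion unchanged, then put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in all digestion, wash, gradient, staining and sorting buffers. Keep antibiotics in the medium too.
2. Before dosing anything, culture one diet preparation beside a chow preparation and a buffer-only well. Inspect them daily, since sterility is not assured.
3. Decide which cells to test. Your blue gate may include fragile, droplet-rich cells that also fluoresce green at 488 nm excitation. Gate these separately against chow, using a 100 µm nozzle at 25 psi. They appear to be stellate cells, but stain for desmin, CD45 and F4/80 to check for macrophages.
4. Count live cells manually, plate equal numbers, and fit your curve to vehicle-normalized collagen values.

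Give every group identical antibiotics, because their effects over several days are untested.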